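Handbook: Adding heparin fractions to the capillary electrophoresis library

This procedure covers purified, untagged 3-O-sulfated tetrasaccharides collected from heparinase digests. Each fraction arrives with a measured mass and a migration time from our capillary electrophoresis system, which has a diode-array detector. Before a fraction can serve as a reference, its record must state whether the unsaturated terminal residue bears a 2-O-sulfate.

1. Never enter a sulfate because a fraction withstands Δ4,5-glycuronidase. Compounds of this class commonly escape cleavage despite having a free 2-OH, whichever instrument reads the result.

2. Incubate a portion with Δ4,5 2-O-sulfatase alone, which probes the position directly. Start with 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature. These conditions come from tagged digests, so verify them on a known 2-O-sulfated tetrasaccharide.

3. Run treated and untreated portions with a migration marker, so that drift cannot mimic conversion. Replacement of the parent by a shifted peak indicates 2-O-sulfation, while no change suggests a free 2-OH. Confirm by offline mass spectrometry that any product has lost 79.96 Da.

4. Locate the untreated compound's absorbance maximum near 232 nm. It lies about 2 nm lower when the terminal 2-position is sulfated. This difference is slight, so measure both kinds of standard in the same electrolyte.

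5. Register the assignment when steps 3 and 4 agree, and otherwise flag it as provisional. Confirm important new structures by NMR, since these tests address just one position.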